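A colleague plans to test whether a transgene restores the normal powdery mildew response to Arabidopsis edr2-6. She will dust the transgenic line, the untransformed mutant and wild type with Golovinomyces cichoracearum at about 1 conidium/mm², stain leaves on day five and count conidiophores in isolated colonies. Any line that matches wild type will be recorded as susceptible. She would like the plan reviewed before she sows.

This design could make even the untransformed mutant look susceptible, leaving no phenotype to rescue. After sparse inoculation, fungal growth on edr2-6 resembles that on wild type through day five. A week after heavy inoculation, the mutant bears about one fifth as many conidiophores per leaf area.

She should inoculate all three lines together when three weeks old, at about 100 conidia/mm², and stain with trypan blue on day seven. Colonies will overlap, so she should count mature conidiophores per mm² in random fields, including dead and empty ones. Approve the plan with those changes.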